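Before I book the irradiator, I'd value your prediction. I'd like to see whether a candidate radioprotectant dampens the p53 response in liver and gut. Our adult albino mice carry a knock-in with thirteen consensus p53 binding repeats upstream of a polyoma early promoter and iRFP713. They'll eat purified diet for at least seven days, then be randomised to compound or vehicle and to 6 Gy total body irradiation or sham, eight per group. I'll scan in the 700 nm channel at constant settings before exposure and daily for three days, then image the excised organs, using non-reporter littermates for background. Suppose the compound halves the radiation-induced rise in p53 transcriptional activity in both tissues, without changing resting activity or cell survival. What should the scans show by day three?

If this experiment misled despite clean shams and littermates, the likeliest cause would lie between transcription and the fluorescence remaining on day three. iRFP713 is stable, so it records accumulated production in surviving cells. Liver retains those cells, whereas irradiated gut loses some through apoptosis and shedding. To distort the treatment comparison, however, retention would have to differ substantially between compound and vehicle. With survival unchanged, losses should scale both groups similarly. They will reduce the gut signal and its precision, but should largely preserve the ratio.

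A second possibility is that fluorescence stops tracking transcription, because the promoter saturates or biliverdin becomes limiting. Hiding a twofold difference would require both groups to be near a ceiling. That is unlikely for a single-copy reporter, particularly in liver, where haem turnover supplies chromophore. An effect of the compound on fluorescence itself should appear in the treated shams.

Finally, abdominal scans mix organs and favour superficial tissue, so a bright liver could be mistaken for a gut response. That matters for assigning the live signal, but the excised organs resolve it, provided that the gut is flushed.

By day three, irradiated vehicle mice should show a clear rise over baseline, most evident over the liver, and compound-treated mice should show roughly half that rise. The two sham groups should stay alike. Excised liver should give the cleanest result, with gut showing a similar proportional reduction in a probably smaller, noisier increment. The halving applies to the excess over sham: as an illustration, a fivefold signal with vehicle would become threefold with compound. The irradiator can reasonably be booked, with each organ analysed as irradiated minus matched sham and the gut comparison interpreted only where the vehicle group clearly exceeds its shams.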